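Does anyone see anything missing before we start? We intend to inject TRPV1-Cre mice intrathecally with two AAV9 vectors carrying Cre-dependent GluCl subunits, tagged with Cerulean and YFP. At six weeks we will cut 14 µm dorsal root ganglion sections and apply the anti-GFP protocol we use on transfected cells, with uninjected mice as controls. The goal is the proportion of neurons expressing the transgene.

Best answer: You are carrying a detection method from a setting where its target is easy to see into one where there may be much less of it. A stain can be perfectly specific and still fail to divide cells into two groups, because the weakest expressers are no brighter than the tissue around them.

That can happen with these constructs. They are visible in culture, yet after intrathecal delivery the signal per neuron can be too low to score, antibody included. Probably the channel-bound tag builds up less than soluble GFP would. Your proportion would be sensitive to threshold and likely too small, making the targeting seem poor. The size of the shortfall hasn't been established.

Change the primary readout to in situ hybridisation for the tags' mRNA before you start. Keep the cryosections RNase-free, treat with peroxide and protease, and hybridise an eGFP probe for two hours at 40°C before amplification and a neuronal costain. Run a negative-control probe identically, and take its mean intensity plus two standard deviations as the cutoff for 300 or more neurons per mouse. The probe recognises both tags, so report expression of either subunit. Finally, replace your uninjected controls with Cre-negative mice given both viruses, so that you can measure leak.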